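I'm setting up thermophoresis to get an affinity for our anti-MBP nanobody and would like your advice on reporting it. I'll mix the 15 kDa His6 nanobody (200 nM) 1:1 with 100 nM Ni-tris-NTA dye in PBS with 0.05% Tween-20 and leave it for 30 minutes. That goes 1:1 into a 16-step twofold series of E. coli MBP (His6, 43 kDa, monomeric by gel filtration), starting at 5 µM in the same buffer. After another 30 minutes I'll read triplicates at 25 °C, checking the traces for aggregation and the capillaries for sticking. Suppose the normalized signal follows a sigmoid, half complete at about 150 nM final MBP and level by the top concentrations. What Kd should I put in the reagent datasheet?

The dye binds His6 reversibly, and your MBP carries that tag too. Could it take enough dye to matter? The final mix holds 50 nM nanobody and 25 nM dye, so at the midpoint MBP tags already outnumber nanobody tags threefold, and 30 minutes allows substantial exchange. Moving dye from a 15 kDa protein to a 43 kDa one could give this sigmoid without any antibody recognition. Real binding may contribute, but your aggregation and sticking checks cannot separate the two.

Repeat with untagged MBP or covalently labelled nanobody, include an irrelevant nanobody control, and fit allowing for depletion. For now, put no Kd on the datasheet.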